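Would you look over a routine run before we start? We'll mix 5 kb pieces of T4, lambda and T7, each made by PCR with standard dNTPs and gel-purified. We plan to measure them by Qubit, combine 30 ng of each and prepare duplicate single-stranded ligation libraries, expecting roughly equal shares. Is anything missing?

Whenever a single reagent measures material from several sources, I ask whether it could overlook a variant. B-cell vesicles, for instance, can escape a blot for one marker depending on how the cells were stimulated, though nobody knows why.

T4 raises that question because Qubit appears to report about a third of its native DNA, probably owing to glucosylated hydroxymethylcytosine. The resulting overdose yields some two to three and a half times the planned share in ligation libraries, whereas multiple displacement amplification largely loses it.

But PCR with standard nucleotides copies the sequence without the modification, so your T4 fragment is ordinary DNA. Pool 30 ng of each by Qubit and run it.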